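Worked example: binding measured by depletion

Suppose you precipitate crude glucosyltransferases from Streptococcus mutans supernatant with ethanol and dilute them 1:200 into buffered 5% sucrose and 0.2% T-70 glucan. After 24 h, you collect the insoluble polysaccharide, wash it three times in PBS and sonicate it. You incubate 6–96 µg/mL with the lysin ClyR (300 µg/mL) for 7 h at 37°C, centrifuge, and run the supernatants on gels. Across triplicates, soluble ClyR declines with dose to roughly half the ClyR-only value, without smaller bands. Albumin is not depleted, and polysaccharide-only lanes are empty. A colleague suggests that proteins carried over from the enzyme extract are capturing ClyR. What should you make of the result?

The colleague's suggestion can be tested with a mass balance. Losing half of 300 µg/mL means that about 150 µg/mL of ClyR is removed by at most 96 µg/mL of insoluble material. For a protein of roughly 30 kDa, that is about 5 µM.

Some carryover is plausible, because glucosyltransferases adhere to their glucan product. The empty polysaccharide-only lanes do not exclude it, since tightly attached protein would pellet. However, the extract was diluted 200-fold, the solid was built catalytically from abundant sucrose, and it was washed three times. Even a generous 10% protein content would supply only about 10 µg/mL, or roughly 0.06–0.2 µM for proteins of 50–160 kDa. Each contaminant molecule would have to capture some 25–80 ClyR molecules, far beyond ordinary protein binding. Only the polysaccharide is abundant enough to provide that capacity plausibly.

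A contaminating protease could escape this argument by acting catalytically over seven hours. Yet cleavage of a modular lysin would usually leave discrete domain fragments, and no smaller bands appear. The survival of albumin also weighs against general proteolysis. Spontaneous precipitation is accounted for by the ClyR-only comparison, while the albumin control argues against indiscriminate trapping in the pellet.

The result is best read as dose-dependent binding of ClyR to the insoluble polysaccharide, with carried-over protein making at most a minor contribution. The experiment does not establish an affinity or identify the structure recognised, but the binding interpretation stands.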